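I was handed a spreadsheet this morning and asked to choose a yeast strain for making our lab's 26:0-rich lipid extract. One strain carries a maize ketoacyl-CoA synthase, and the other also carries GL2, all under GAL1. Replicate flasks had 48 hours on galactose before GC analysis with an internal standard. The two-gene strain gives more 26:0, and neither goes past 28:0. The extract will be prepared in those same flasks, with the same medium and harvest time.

I see more product with no longer chains, after galactose induction. Does that need another experiment? It would if I were being asked what GL2 is capable of. Maize pairs can look as though they affect only amount under GAL1, yet add two more carbons when driven by GPD for 72 hours on glucose. To make a claim about function, I would use those conditions in a wild-type diploid and confirm in a second one.

But my job is to pick a source of 26:0, and the preparation will be grown exactly as these samples were. I am not extrapolating to another regime or host. Whatever the pair might make elsewhere, the spreadsheet already describes the extract we will get.

So I will do the normal comparison. I will convert peak areas to amounts using the internal standard, calculate 26:0 per liter of culture, and check that the difference exceeds the scatter between flasks. If it does, I will recommend the two-gene strain and record the growth conditions beside the yield.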